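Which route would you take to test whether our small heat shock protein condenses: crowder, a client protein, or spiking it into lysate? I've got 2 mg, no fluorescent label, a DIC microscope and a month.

I'd use a client, since that is closest to the protein's job and DIC is enough. Without a label, you couldn't tell what was condensing in lysate.

- Spend the first week on the protein alone, at 5 to 100 µM in 10 µL samples with 50 or 150 mM NaCl, with and without 10% Ficoll. Droplets seen only with crowder are weaker evidence.
- Then mix 2 µM luciferase, or a native client if known, with 2 to 20 µM chaperone and heat at 42 °C for 15 minutes. Heat each alone too.
- Look for fusion and dissolution on dilution, and run pellet and supernatant on a gel to confirm your protein is present.

If the mixture stays clear while the client alone aggregates, it's probably making soluble complexes, so lower the chaperone ratio. If crowder gives only irregular clumps, large oligomers may be tying up the disordered regions, so check with an assembly-defective mutant, if available, before ruling out condensation.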